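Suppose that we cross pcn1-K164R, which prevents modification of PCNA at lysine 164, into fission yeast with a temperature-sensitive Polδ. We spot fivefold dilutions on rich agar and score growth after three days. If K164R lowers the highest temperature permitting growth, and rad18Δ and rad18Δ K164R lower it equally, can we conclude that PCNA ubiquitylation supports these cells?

The argument uses an altered residue to represent a missing modification. Such a change can also damage a protein's ordinary work, so that the modification gets too much credit. Indeed, K164R can slow bulk replication and reduce DNA-bound Polε when deleting the ubiquitin ligase Rad18 does not, probably because the mutant PCNA is partly defective. Laboratories differ on this, so those two phenotypes need checking wherever they are used.

For that explanation to hold here, however, the growth defect would have to depend on the substitution. It appears just as strongly in rad18Δ, whose PCNA sequence is normal. Combining the mutations adds nothing, as expected if both remove the same thing.

The usual reading therefore stands. Report the growth limits together, and conclude that PCNA ubiquitylation supports growth when Polδ is compromised.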